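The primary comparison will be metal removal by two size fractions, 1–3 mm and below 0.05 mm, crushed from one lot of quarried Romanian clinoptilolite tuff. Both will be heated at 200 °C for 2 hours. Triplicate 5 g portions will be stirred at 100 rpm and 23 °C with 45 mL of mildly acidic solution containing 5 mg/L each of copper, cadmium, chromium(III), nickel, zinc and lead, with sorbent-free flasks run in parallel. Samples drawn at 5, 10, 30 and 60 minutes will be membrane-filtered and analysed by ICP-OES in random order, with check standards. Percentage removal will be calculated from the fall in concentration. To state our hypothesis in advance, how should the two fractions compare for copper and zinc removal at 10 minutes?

The fraction below 0.05 mm should remove clearly more copper and zinc at 10 minutes than the 1–3 mm fraction. Both share the same mineral source and pretreatment, but the powder's particles are at least twenty times smaller, giving far more external surface and much shorter diffusion paths to exchange sites. At roughly 110 g/L of sorbent, capacity is ample, so early removal mainly reflects rate. The powder may already be near its plateau, but millimetre grains should still be equilibrating, leaving a measurable gap that narrows by 60 minutes. Higher removal by the powder across triplicates, after correction against the sorbent-free flasks, will be read as faster uptake.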